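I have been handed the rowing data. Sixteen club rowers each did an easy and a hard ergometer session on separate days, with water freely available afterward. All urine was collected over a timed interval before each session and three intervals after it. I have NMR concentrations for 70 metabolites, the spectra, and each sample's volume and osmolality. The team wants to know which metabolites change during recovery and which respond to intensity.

My instinct is to divide everything by osmolality, but the rowers probably drank more after the hard session. If osmolality falls from 900 to 300 mOsm/kg, any flat reading will appear to triple, and I would blame intensity. So the raw concentrations come first.

I'll inspect the fits in the most watery samples, since software can fit noise, and count values below the quantification limit for every session and interval. Broadly unreliable metabolites get dropped or confined to comparisons where they are measurable. Occasional low readings stay, flagged. Nondetects are censored, because a substituted constant would triple too.

Next I'll plot log concentration against log osmolality. A slope near one supports division. A narrow, flat band means I record the reason and analyze that compound undivided. I should also look within each session and interval, since a real rise could flatten the pooled slope. No cutoff is validated, so I'll weigh slope uncertainty and assay precision.

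For the rest, I'll model log(concentration/osmolality), recheck anything mirroring 1/osmolality, and compare concentration times volume between sessions over matching intervals.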